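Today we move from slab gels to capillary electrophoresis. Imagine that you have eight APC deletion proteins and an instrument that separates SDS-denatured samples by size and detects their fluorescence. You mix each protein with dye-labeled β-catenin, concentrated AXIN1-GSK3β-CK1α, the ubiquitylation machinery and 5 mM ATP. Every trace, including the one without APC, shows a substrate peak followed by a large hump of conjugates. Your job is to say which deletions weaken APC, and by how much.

Most people would first integrate those humps and compare them. But suppose the AXIN1-kinase complex converts half the substrate by itself. Even perfect APC could only double that, and a partly active deletion would barely stand out. A better detector cannot lift that ceiling.

So we deliberately slow phosphorylation in all the samples. Add about 5 µM of the GSK3 inhibitor CHIR-99021 before the ATP, and quench at 30 minutes. You might expect a dead reaction, but the drug is competing with abundant ATP. The reaction lacking APC suffers most, so wild-type stimulation can approach sixfold. Your dead reaction should come from kinase-dead GSK3β.

That dose has limited support, so check 0 to 20 µM, with equal DMSO, at several times. Keep the condition with the largest fold stimulation, provided that the baseline is quantifiable and a substrate peak survives.

Now integrate. Divide the area beyond di-ubiquitylated β-catenin by the total β-catenin area. Subtract the no-APC fraction, divide by the similarly corrected wild-type fraction, and average three independent runs.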